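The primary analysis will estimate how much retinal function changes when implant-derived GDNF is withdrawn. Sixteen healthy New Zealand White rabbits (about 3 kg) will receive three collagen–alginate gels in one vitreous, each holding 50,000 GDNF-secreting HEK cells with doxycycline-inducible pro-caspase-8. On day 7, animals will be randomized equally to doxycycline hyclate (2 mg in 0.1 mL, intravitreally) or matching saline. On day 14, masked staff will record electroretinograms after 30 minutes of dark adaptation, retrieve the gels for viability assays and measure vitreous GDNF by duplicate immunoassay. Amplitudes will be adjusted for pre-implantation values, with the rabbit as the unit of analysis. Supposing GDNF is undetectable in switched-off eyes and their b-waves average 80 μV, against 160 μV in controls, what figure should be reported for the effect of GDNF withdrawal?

The subtraction gives me 80 μV, but I need to know what else differs between these eyes. Gels, surgery, needle and injection volume are shared. Doxycycline is not, and 2 mg in roughly 1.5 mL of vitreous gives about 1.3 mg/mL, or 2.5 mM. That is roughly a thousand times a usual induction concentration. The hyclate solution is strongly acidic, and millimolar doxycycline binds calcium and magnesium and impairs mitochondria. I would expect direct retinal injury at this dose, plausibly enough to halve the b-wave. Saline controls for none of this.

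The switch also kills up to 150,000 implanted cells, plus any progeny, whose debris could inflame the eye. Since they die by apoptosis inside gels, I expect that contribution to be much smaller.

Could withdrawal itself do this much? Healthy retinas don't need implanted GDNF, and a week's exposure is unlikely to make them dependent. Undetectable GDNF confirms shutdown without explaining the ERG, and baseline adjustment cannot remove injury caused afterwards. Amplitudes well below pre-implantation values would point towards toxicity.

I would report no figure for GDNF withdrawal. The 80 μV, or 50%, reduction is the combined effect of intravitreal doxycycline and implant shutdown, most likely dominated by drug toxicity, with the true withdrawal effect probably small. To isolate it, I would use oral doxycycline or a much lower intravitreal dose shown to spare the ERG, give the same regimen to animals with GDNF gels lacking the switch, and check retinal histology.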